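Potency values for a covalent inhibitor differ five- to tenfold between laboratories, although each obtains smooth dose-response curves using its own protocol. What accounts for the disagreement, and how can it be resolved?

The likeliest cause is different preincubation times. An irreversible inhibitor keeps inactivating enzyme for as long as the two are together, so its IC50 falls roughly in inverse proportion to exposure. Ten minutes in one laboratory and an hour in another can give a sixfold difference, with excellent curves in both. Inactivation also continues during the read, so assay length and order of addition matter.

Substrate competition comes next. Substrate protects the active site, so a competitive inhibitor can look about fivefold weaker at ten times Km than at Km. Enzyme concentration matters for potent compounds, because the IC50 cannot fall below about half the active enzyme concentration. Finally, DTT or glutathione can consume the warhead, albumin can bind the compound, and pH and temperature change its reactivity.

To find the cause quickly, share one compound stock and have each laboratory measure IC50 after 5, 15, 30 and 60 minutes of preincubation, followed by a short read. If the values agree at matched times, timing explains it. If an offset remains, match substrate and buffer, then exchange enzyme lots. An IC50 that tracks enzyme concentration means you are titrating the enzyme and should use less.

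For a lasting solution, report kinact/KI. Record progress curves at about eight inhibitor concentrations, starting with enzyme and keeping the uninhibited control linear. Fit each for kobs, then fit kobs against concentration to a hyperbola. For a competitive inhibitor, multiply the apparent kinact/KI by (1 + [S]/Km). If the plot never saturates, its slope still gives the ratio, but not the separate constants. Agreement within about twofold is reasonable.

With only an endpoint assay, fit the time-dependent IC50 data to an inactivation model, or agree on one fixed protocol with a shared reference inhibitor. If the compound is reversibly covalent, compare equilibrium affinity and residence time instead. For cellular values, also match serum, cell density and treatment duration.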